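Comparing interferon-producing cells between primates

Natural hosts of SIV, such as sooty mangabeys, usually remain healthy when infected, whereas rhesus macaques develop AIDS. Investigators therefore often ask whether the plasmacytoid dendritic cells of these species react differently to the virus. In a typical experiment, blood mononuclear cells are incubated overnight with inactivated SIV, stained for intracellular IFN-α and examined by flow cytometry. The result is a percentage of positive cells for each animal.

A positive cell arises when brefeldin A halts secretion and newly made cytokine builds up inside. Anything exported beforehand goes unseen, so the percentage mainly counts cells still producing after the drug arrives.

Both species induce IFN-α strongly within 2 hours. Mangabey expression then declines toward baseline overnight, while macaque expression persists. Waiting 8 hours for the response to develop thus penalizes the mangabey and can mimic a sensing defect.

The remedy is to give both species brefeldin A, at 10 µg/mL, about 2 hours after the virus and to harvest at 18 hours. Blood should be processed at once and on matched schedules, since mangabey cells may lose much of their responsiveness within hours.

Support for the exact timing is limited, and slower stimuli may need a later block. Before declaring a deficiency or studying another species, follow mRNA without the drug at 2, 4, 8 and 18 hours, and test blocks at 2, 4 and 8 hours on the same blood. Choose one that captures the shortest response, and report magnitude apart from duration.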